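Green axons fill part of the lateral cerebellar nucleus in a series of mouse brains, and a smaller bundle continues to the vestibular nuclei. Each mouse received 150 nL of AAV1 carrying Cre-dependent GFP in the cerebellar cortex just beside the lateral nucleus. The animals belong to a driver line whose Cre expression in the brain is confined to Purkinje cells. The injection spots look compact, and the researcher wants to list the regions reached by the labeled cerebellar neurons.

An axon turns green only when its neuron contains both the GFP construct and Cre. When AAV1 delivers Cre to a reporter mouse, any infected neuron qualifies, so spread to the parabrachial nucleus, probably along the superior cerebellar peduncle, can add false cerebellar targets. In this experiment the mouse supplies Cre, and only in Purkinje cells. Parabrachial neurons would remain dark even if virus reached them. It follows that the green axons are cerebellar. Map their terminal fields onto the atlas in the ordinary way and report them as Purkinje cell targets.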